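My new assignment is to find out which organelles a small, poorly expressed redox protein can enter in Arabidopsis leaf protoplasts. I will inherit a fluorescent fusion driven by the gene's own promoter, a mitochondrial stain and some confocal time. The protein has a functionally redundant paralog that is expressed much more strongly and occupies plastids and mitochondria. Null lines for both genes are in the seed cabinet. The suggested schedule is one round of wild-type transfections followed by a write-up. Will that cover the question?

One genotype could leave me an organelle short. BOLA1 is my warning: in these cells its native-promoter fusion labels only plastids, even when they are saturated, yet it also labels mitochondria when the dominant paralog BOLA4 is missing. I should check my protein for the same behavior.

Above all, I need the inherited fusion in wild-type and paralog-null protoplasts on the same day, at the same settings. I will also build a strong-promoter version for wild type and use tagged paralog as my positive control. I will expose for the dim compartment, take background from stain-only cells, and count positive cells in single sections.

Should a signal appear only in the null, I will add back untagged paralog to confirm the dependence and measure my gene's transcript for compensatory induction. If the interventions merely expose a faint existing pool, which is my bet for BOLA1, purified wild-type organelles ought to contain the protein. I will need that evidence before writing "normally."

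I am booking three conditions and will report each location beside the condition that produced it.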